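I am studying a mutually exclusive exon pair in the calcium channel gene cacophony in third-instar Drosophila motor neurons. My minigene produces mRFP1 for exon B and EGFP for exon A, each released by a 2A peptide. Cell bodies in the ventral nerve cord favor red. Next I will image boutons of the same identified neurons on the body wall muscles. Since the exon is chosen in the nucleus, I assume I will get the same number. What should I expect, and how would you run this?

Measure boutons and somata separately, add a color-swapped line, and predict a stronger bias toward the dominant exon in boutons. If B still dominates after calibration, expect it to lead in both places, with higher B:A at the terminals. Nuclear splicing and 2A release do not guarantee a uniform ratio. The evidence is limited to one gene and does not extend to every reporter, so measure the size yourself and test in both directions.

1. Make the line in which B gives EGFP and A gives mRFP1. Keep these proteins, because the upstream one must lack stop codons when read out of frame. TagRFP-T fails that requirement.

2. Image both compartments in each larva, using fixed settings for both lines and leaving out mRFP1 clumps. Any comparison between neuron types must use the same compartment.

3. Calibrate once for boutons and once for somata. With R1 as red/green in your present line and R2 as green/red in the new one, molar reporter B:A equals sqrt(R1 × R2). Red detection efficiency relative to green equals sqrt(R1/R2). Check that it holds across neuron types, allowing around 20% scatter in boutons.

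4. Compute D = log2[(bouton B/A)/(soma B/A)] per larva, then average within each line. Positive values in both lines support a shift toward B. Opposite signs suggest a color effect, such as maturation, stability or pH sensitivity. Report (D1 + D2)/2 as the color-independent shift and (D1 − D2)/2 as the color contribution.

5. Try a sparser driver and several background estimates. Light from neighbors in the crowded nerve cord, or poor subtraction in the faint channel, could mislead you in both lines.

Even a robust shift will not tell you where the channel isoforms reside. Transcript transport with local translation is an untested explanation, and accumulated reporter can misstate native proportions. Use isoform-specific tags for localization and endogenous RNA for abundance.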